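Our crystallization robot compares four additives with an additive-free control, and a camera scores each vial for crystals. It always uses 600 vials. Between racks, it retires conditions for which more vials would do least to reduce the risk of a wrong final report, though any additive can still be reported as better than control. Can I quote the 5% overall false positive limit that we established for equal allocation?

Reusing the equal-allocation figure is customary, but retiring conditions by expected loss can raise false positives despite an identical vial count and reporting rule. It probably preserves early flukes, although that explanation is untested.

Simulate your robot's full procedure with every additive matching control. Provided equal allocation leaves some room below 5%, extend the opening period, when all conditions run, rack by rack until at most 5% of simulations report any winner. Then check power, tune any early-stopping threshold last, and quote the error from a fresh simulation.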